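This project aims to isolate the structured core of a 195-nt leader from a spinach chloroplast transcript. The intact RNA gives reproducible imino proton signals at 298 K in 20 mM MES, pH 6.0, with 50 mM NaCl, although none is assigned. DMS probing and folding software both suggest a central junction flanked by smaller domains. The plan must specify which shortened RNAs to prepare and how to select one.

**Rationale.** Trimming until the fold breaks can leave an oversized construct, since a misfolded fragment may recover when more is removed. Neither DMS nor software reliably identifies the terminal nucleotides that matter.

**Coarse screen.** Both ends will be shortened together in 10-nt increments down to the junction, counting nucleotides added for transcription. The same primers will then be paired asymmetrically, deliberately including fragments shorter than any that misfold.

**Scoring.** Each imino spectrum will be compared with the intact leader's under unchanged conditions. One clear new peak makes a fragment suspect. Flank peaks may disappear, but any reference peak seen in a shorter fragment is provisionally required.

**Fine screen.** Intervals where the pattern changes will be scanned even between two failures. Starting from the shorter fragment, one end will advance by single nucleotides. Shortening the opposite end follows.

**Decision.** We will take the shortest fragment with every required peak and no extras, subject to an imino NOESY overlay. Single-nucleotide sensitivity is thinly documented, and only without magnesium, so the winner's immediate neighbours will show whether it applies here.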